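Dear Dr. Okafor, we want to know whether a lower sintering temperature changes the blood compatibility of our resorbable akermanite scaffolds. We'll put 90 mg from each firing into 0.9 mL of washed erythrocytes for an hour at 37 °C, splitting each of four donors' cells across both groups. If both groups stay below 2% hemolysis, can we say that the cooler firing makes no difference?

Differences between donors would be the usual concern, but splitting every donor's cells across both groups takes care of that.

I'm more concerned that you will sample once, early, from a system that is still changing. Whatever builds gradually gives the same initial zero as something that never happens. Leaves engineered to make the plastic PHB are an example: harvested when fluorescent reporters peak, even working constructs can seem dead, apparently because polymer is slow to accumulate.

Your accumulating product is free hemoglobin. Two low readings could conceal two quite different trajectories, and you might adopt a more damaging firing schedule believing it equivalent. You would be entitled to write only that neither caused detectable hemolysis at one hour.

Akermanite scaffolds that pass at that point can cause heavy lysis by 24 hours, with large differences between formulations. Ion release and rising pH are plausible causes, though unconfirmed, and I can't predict whether firing temperature will matter.

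Add a separate set of 24-hour tubes, in triplicate for each donor and firing. Include saline negatives, water-lysed positives and cell-free scaffold blanks at both times. After subtracting blanks, calculate 100 × (sample − negative)/(positive − negative), using only controls of the same age. Base any claim about the cooler firing on the 24-hour figures.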